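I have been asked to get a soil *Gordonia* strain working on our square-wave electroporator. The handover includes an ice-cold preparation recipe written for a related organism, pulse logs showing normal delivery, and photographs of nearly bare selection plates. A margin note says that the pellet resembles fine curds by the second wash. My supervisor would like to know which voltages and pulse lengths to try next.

Cells inside clumps probably get less DNA and an uneven field, whatever the waveform. Those curds make me doubt that a voltage sweep is the place to begin, since cold washing can aggregate some actinomycetes. I will divide one culture between cold and room-temperature washes, equalize densities, chill both finished suspensions alike and pulse identically. Then I will compare microscopic clumping and colonies per microgram, corrected for the fraction plated. I am extrapolating from one *Nocardia* strain, so I will repeat with fresh cultures before adopting whichever temperature disperses and transforms better.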